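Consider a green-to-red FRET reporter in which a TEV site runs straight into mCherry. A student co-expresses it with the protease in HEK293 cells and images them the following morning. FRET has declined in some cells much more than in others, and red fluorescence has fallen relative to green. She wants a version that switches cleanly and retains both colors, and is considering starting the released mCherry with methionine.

A substitution's effect depends on how close the reaction is to completion. Let R be corrected FRET efficiency with protease divided by that without it, which approximates the uncut fraction. Under first-order kinetics, a variant with relative rate f leaves R^f. If half the substrate ordinarily survives, a tenfold slowdown leaves over nine tenths. Methionine at P1′, just after the cut, can impose roughly that penalty, although digests with excess enzyme tolerate it.

The student should therefore titrate the protease plasmid first. If R keeps falling, cleavage is unfinished, probably because folded mCherry hinders access. She should retain glycine at P1′ and follow it with a charged spacer of about ten residues, such as one containing a FLAG epitope. This can give nearly complete cutting while preserving the acceptor.

She should compare constructs at the same subsaturating dose, seeking R near zero, little scatter and a calibrated donor-to-acceptor ratio near one. That check matters because the evidence is narrow, and the contributions of spacer charge and length remain unresolved.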